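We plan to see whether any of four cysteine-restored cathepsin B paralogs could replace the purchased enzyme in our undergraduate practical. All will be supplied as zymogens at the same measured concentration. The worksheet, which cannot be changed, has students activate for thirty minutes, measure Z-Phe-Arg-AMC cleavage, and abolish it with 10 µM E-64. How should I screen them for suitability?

Unequal protein amounts would be the usual concern, but your concentrations are matched.

What catches my eye is that success involves more than catalysis. Extra demands cause false negatives when something you want can fail them. If you were asking whether the cysteine revives these proteins, that would matter, because a restored paralog can be active yet resist E-64, fail probe labeling and degrade itself rapidly.

But your students need an enzyme that is still working after thirty minutes and is then switched off by E-64. One of your four may well be active and fail those demands, and you would still be right to reject it.

So simply run the worksheet on all four, alongside the purchased enzyme and the usual blanks. Compare initial slopes with inhibitor and with vehicle, and choose a candidate giving a strong, repeatable signal that E-64 nearly eliminates. If none does, keep buying the enzyme.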